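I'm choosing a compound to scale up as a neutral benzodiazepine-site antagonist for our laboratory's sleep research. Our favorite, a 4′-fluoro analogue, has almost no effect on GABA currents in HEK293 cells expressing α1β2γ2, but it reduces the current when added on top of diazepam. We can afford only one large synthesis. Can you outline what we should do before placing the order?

Hold the order until you have the analogue's full curve in flumazenil. A neutral antagonist would explain your observations, but so would a compound that potentiates at the classical site and inhibits elsewhere. Those actions could cancel when it is applied alone, while the inhibition would resemble antagonism against diazepam. A 4′ halogen makes this especially worth checking.

1. Set GABA near EC10 and establish that 3 µM flumazenil abolishes diazepam potentiation.
2. Record roughly 1–3000 nM analogue with and without that flumazenil concentration, pre-applying the drugs. Treat flat or inhibitory backup candidates identically. Move to fresh cells whenever washout is incomplete.
3. At every concentration, calculate A = I(GABA + analogue) / I(GABA) and B = I(GABA + flumazenil + analogue) / I(GABA + flumazenil). Correct both against time-matched controls, since fading currents can imitate inhibition.
4. Complete at least four independent experiments. Count inhibition as real when it depends on concentration and its plateau's confidence interval excludes 1.

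Base the purchase on the paired curves.

- If A is flat but B drops, reject the analogue as a neutral tool. Flumazenil has exposed inhibition, consistent with opposing actions.
- If both are flat, your diazepam result supports silent binding, and scaling up is reasonable.
- If both drop similarly, the candidate inhibits independently of the classical site and is unsuitable.
- If only A climbs, it is a classical-site potentiator. If both climb, it either outcompetes flumazenil or also acts elsewhere, and extra flumazenil should suppress the response in the first case. Neither suits your purpose.

Cancellation is an inference from very few compounds at one subtype, and the inhibitory site is unidentified. You can check it using receptors without a functional benzodiazepine site, where the analogue should inhibit by itself.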